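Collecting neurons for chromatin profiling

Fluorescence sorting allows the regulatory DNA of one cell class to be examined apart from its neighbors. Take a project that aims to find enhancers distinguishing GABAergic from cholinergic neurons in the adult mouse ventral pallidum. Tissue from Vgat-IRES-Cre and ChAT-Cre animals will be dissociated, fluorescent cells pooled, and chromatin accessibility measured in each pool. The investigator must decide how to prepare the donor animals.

The route of labeling matters most, because a pooled library cannot be separated into its cells afterward. Breeding to a reporter is convenient, but with Vgat-IRES-Cre it can mark the majority of cholinergic neurons as well. Their open chromatin would enter both pools and weaken the differences being sought. Cre-dependent AAV delivered in adulthood marks very few of them. Support for this contrast is confined to ZsGreen crosses in parts of the mouse basal forebrain, including the ventral pallidum, so other reporters count as unverified until stained. ChAT-Cre crosses ordinarily perform about as well as virus.

Outcomes are not uniform across laboratories. Reserve donors of the collection age, and stain 40 µm pallidal sections overnight with goat anti-ChAT (AB144, 1:2,000). Expect scant overlap with the viral Vgat label. Accept ChAT-Cre labeling when roughly 90% or more of fluorescent cells stain, and otherwise change method and restain. Exclude cross animals with obvious off-target expression.

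Collect the cholinergic pool from the accepted ChAT-Cre preparation, and the GABAergic pool from Vgat-IRES-Cre mice injected at eight weeks and harvested four weeks later.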